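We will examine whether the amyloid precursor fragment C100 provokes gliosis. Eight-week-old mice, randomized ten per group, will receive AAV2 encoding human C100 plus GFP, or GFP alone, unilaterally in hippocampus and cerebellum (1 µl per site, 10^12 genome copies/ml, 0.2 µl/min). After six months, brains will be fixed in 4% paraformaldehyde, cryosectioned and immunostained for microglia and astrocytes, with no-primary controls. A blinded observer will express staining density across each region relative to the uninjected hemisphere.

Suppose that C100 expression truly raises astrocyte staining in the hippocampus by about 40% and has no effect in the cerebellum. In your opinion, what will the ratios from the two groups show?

Let's write down what goes into each ratio. In the GFP group, we have the effect of the needle, capsid and reporter, divided by an untouched side. In the C100 group, we have those same effects plus C100, again divided by an untouched side.

Our first worry is that the vector or GFP causes lasting gliosis by itself. Both can at high expression, so let's look at the dose. One microlitre at 10^12 copies per ml is 10^9 copies per site, a modest amount of a mildly inflammatory serotype, delivered slowly. After six months, the acute reaction should have settled, leaving mostly a narrow needle scar that contributes little across a whole region. To hide a 40% effect, that background would have to approach the staining ceiling or destroy much of the transduced tissue, and neither is likely. Even if it added 10%, we would see about 1.1 against 1.5, and the GFP group would reveal it.

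Next, could C100 affect our reference hemisphere? The hippocampi are connected, so some vector or product could cross. To erase the effect, though, the opposite side would have to respond almost as strongly as the injected side. AAV2 stays largely local, with limited retrograde transport, so we expect slight compression at most. As a rough illustration, a 5% rise on the other side would turn 1.40 into 1.33.

So we expect hippocampal astrocyte ratios of about 1.4 with C100 and about 1.0 with GFP alone, with both perhaps nudged upward by the injection. In the cerebellum, both groups should sit near 1.0 and match each other. The comparison between groups should recover approximately the true 40% hippocampal increase. The supposition does not tell us what the hippocampal microglia will do.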